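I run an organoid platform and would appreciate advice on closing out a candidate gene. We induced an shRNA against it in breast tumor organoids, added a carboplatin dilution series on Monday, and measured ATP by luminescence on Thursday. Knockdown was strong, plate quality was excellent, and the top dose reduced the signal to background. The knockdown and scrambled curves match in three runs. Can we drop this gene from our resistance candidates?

Keep it until you have tried a longer exposure. Monday to Thursday is only 72 hours, and cells lethally damaged by carboplatin may hold ATP for days. Cultures with very different eventual survival can thus give matching curves. Excellent plate statistics cannot detect that, and killing everything at the top dose tells you little about delayed death near the IC50.

Because your readout destroys the organoids, prepare sister plates for 72 and 120 hours, each carrying both constructs, and do this three times independently. Plate lightly enough for untreated organoids to keep expanding, read a baseline plate at dosing, and add a few dilutions at the bottom of the series.

At each time, normalize each construct to its own untreated wells and calculate IC50(knockdown)/IC50(scrambled). Should that ratio rise, use the baseline to check for unequal growth, then confirm survival by replating after washout. Should it stay near one, you can set the gene aside as having no detectable effect through five days.

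This concern is extrapolated from sparse cell line evidence, so treat 120 hours as a starting point for organoids.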